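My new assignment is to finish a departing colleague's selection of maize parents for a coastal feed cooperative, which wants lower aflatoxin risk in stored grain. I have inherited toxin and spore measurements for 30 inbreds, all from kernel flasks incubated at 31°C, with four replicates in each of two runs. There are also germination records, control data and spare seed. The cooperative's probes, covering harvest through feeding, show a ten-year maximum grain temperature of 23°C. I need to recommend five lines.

Picking winners at 31°C alone would overstate their resistance if this grain were headed somewhere hot. Near 35°C, a normally resistant kernel can lose its whole advantage while Aspergillus flavus goes on producing aflatoxin, and in such a region I would rescreen every finalist at a higher temperature. Here, though, the probes cover the entire period I care about and have never read above 23°C. The heat that causes the problem is absent, so I will use the standard analysis.

First, I will confirm from the records that the kernels were intact and viable, and that moisture, incubation time and the regional isolate were the same across entries. Otherwise I might be ranking seed quality or handling.

Next, I will look at the controls. The resistant and susceptible checks should be well apart in both runs. Killed kernels should contain plenty of toxin, and if they do not, I will suspect that the fungus was held back.

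Then I will take logs of the toxin values, compare inbreds with run as a block, and shortlist about eight with the lowest means. I will examine the spore counts separately, since sparse sporulation does not guarantee clean grain. There is no reason to repeat the assay at 23°C, where all the living entries would probably have too little toxin to tell apart.

After that, I will use the spare seed to test the shortlist with a shallow cut over the embryo, again at 31°C. Feed grain gets knocked about, and the cooperative should know whether a line's advantage depends on an unbroken surface.

Finally, I will recommend five lines on their low toxin at 31°C, with their spore and wound results attached. My report will state that the ranking concerns mature grain and that performance before harvest needs field testing.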